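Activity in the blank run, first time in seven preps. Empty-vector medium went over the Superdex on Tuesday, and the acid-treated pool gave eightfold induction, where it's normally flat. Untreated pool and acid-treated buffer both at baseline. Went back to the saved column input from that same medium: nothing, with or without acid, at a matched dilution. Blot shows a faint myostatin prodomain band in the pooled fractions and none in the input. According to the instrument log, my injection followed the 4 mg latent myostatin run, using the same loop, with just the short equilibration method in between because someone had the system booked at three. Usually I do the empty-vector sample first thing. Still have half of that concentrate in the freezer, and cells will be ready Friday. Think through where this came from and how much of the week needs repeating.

This is almost certainly carryover from the 4 mg latent myostatin run. My input was negative, the pool gained both prodomain and acid-dependent activity, and the buffer control clears the acid step. Even 0.01% carryover would be 400 ng. The shared loop is my first suspect, though the valve or column could also have held it.

I need to repeat one blank run and any comparisons that used Tuesday's pool as their control. There's no need for a new transfection, and the myostatin prep stands because it ran first. I'll check the log for later injections, which are also suspect.

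Before Friday, I'll swap the loop, clean the injection port and collection tubing, and wash the column with one volume of 0.5 M NaOH at reduced flow, followed by water and at least two volumes of buffer, until pH and conductivity settle. Then I'll inject buffer and collect the usual fractions before running the frozen concentrate, keeping some input back. A flat UV trace won't exclude this little protein.

Friday's plate gets the buffer run, new pool, input and Tuesday's pool, each with and without acid, plus a myostatin standard. If Tuesday's pool is the only positive sample, I'm done. If the buffer run is active, I'll clean again or switch columns. From now on, blanks go first, through their own loop.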